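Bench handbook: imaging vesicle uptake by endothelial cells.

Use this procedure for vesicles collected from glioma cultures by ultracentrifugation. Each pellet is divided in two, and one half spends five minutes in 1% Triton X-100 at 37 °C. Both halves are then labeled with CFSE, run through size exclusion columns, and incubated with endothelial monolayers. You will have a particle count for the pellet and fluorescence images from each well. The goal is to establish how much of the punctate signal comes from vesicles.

Never assume that the detergent half is empty. It can give puncta and total signal close to those of the untreated half, since the dye marks any accessible protein and large particles elute together whether or not they have membranes.

1. Estimate detergent molecules per lipid as 10^11 × microliters of 1% Triton / particles, assuming 100 nm vesicles. A tube with 4 × 10^11 particles in 8 µL has only about two, which may be too few. Try larger volumes and longer exposures.

2. Count particles, read fluorescence, and obtain electron micrographs for both eluates. This is the essential step, because cell images cannot tell you whether the particles were destroyed and removed. If bilayers persist, revisit lysis. If fluorescent particles persist without bilayers, suspect aggregates and purify further, for example on a density gradient.

3. Prepare buffer, dye-only, and unconditioned-medium wells, taking the medium through the whole procedure. They reveal autofluorescence, leftover dye, and serum particles, respectively. None contains aggregates released by glioma cells, so low readings cannot replace step 2.

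4. Apply the same eluate volume from the same starting amount, so that any loss of particles carries through to the cells. Add a dilution series of untreated eluate to prove that the imaging can register a large decrease.

5. Set the threshold from the blanks and measure the fluorescent area above it. Leave out large autofluorescent debris, which would inflate the area.

6. Compute percent remaining as 100 × (treated − dye-only) / (untreated − dye-only). Give a confidence interval across independent preparations, because a nonsignificant difference can hide a partial reduction.

7. Read a small value as support for a detergent-sensitive source. Record a large value as cell-associated CFSE-labeled material, since it neither establishes nor disproves vesicle uptake.

The evidence behind this warning is narrow, and the remedies are reasoned rather than proven. Repeat step 2 whenever the source or purification changes.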